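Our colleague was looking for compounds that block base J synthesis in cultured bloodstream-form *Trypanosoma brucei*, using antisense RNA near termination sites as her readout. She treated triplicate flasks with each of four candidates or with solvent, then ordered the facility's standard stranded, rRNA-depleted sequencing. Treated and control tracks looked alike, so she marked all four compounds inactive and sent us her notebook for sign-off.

These compounds cannot be dismissed yet. Depleted libraries carry 10–100 times more baseline antisense than poly(A) libraries, which probably buries the local peaks caused by J loss. Extra reads will not enlarge them. Make stranded oligo(dT) libraries from the same RNA, ideally adding a J-null control. Within each preparation, divide treated by solvent antisense, in reads per million mapped reads, and inspect the termination sites. Keep the depleted data too, since they reveal the unit-wide increases, typical of H4v loss, that poly(A) selection misses.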